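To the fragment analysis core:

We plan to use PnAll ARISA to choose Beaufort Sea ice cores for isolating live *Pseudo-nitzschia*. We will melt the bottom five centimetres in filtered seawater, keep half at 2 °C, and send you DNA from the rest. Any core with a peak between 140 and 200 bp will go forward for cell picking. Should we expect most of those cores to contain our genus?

Not necessarily, and the reason lies in letting a single signal vouch for an identity in unfamiliar surroundings. A supposedly private feature is often shared with something that the original validation never included, and the signal then reports both.

Chromatin researchers encounter this when they track the silencing complex HUSH through one component, MPP8. That protein also binds the genome with other partners, so its signal can be strong where HUSH has been lost.

Your equivalent is a PCR product from a core holding no *Pseudo-nitzschia*. Many cores may well contain your genus, but your rule would also pass those that don't, and you could waste days searching those melts for cells.

Specifically, PnAll perfectly matches *Fragilariopsis oceanica*, which is common in Arctic ice and gives a 190 bp peak, well inside your window. We suggest calibrating sizes with sequenced products and sorting the peaks before you rank any cores. Prioritise confirmed targets, such as *P. obtusa* at 147 bp or *P. arctica* at 178 bp. Score a core with only the 190 bp peak as having no detected *Pseudo-nitzschia*. Unidentified peaks may come from other polar genera, so sequence those before they earn a core a place on your list.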